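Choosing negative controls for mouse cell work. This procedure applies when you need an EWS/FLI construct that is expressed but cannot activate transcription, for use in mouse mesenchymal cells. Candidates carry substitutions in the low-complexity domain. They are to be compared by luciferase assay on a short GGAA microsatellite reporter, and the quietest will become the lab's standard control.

1. Also test each candidate on a native promoter containing that repeat. In human HEK293-EBNA cells, the DAF mutant looks nearly dead on the repeat yet matches wild type at NR0B1, so check for this in mouse cells.
2. Include wild type, empty vector and an EWS-domain deletion, matching protein levels so that comparisons are fair.
3. Score the reporters separately. A full native signal does not prove full function, as DAF is only partly active in sarcoma cells.
4. Reject any candidate that exceeds the deletion's range on either reporter.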